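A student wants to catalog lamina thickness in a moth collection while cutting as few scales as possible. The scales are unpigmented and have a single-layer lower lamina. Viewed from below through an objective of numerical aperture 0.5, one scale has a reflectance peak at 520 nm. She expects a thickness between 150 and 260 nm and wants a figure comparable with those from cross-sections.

**1. What thickness does ideal film theory give?**

Rearranging the peak condition gives d = λ(m + ½)/(2n·cosθ). Her expected range implies order m = 1. With index n = 1.56 and an average internal cosθ of about 0.975 for this objective, d is about 256 nm.

**2. What should she put in the catalog, and why?**

She should subtract 20–25 nm and provisionally enter about 231–236 nm. In butterfly laminae, peaks and troughs tend to appear 40–80 nm redder than sectioned thickness predicts, so an uncorrected optical estimate comes out high. Imaging artifacts do not account for this: slight tilt conceals about 1 nm, and discounting metal coating increases the difference.

**3. Can she trust that correction in moths?**

She has to check it. It derives mostly from nymphalid butterflies on one setup, and support from other laboratories is uneven. She should record spectra and cut sections for a subset spanning several thicknesses, fit a thickness offset, and see whether it predicts sections excluded from the fit.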